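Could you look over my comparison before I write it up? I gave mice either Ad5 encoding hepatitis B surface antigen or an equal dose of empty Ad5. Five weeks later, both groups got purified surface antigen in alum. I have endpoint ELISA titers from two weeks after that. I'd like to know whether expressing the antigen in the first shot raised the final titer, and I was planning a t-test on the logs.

Your plan works. Run a two-sided Welch test, then back-transform the mean difference and its confidence interval into a geometric mean ratio.

I would worry if your second shot were also Ad5. Immunity to the vector then tends to hold back the controls' response, inflating the apparent value of priming. Reports on that are mixed, so check it with buffer-first mice if you ever adopt that schedule. Your booster is purified protein, which needs no adenovirus to deliver it. Empty Ad5 properly controls for the question you're asking, so keep the groups you have.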